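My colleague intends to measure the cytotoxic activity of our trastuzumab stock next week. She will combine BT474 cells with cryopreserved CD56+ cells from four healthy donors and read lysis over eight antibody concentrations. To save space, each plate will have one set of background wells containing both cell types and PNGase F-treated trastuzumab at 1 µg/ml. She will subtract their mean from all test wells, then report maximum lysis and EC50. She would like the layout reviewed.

The background wells need to change. They should contain effectors and targets with no antibody.

At 1 µg/ml, deglycosylated trastuzumab can drive primary CD56+ cells to kill BT474 targets. Lysis can reach around two-fifths of the intact antibody's maximum, when both figures include natural killing. If her lot behaves this way, she will subtract real antibody-driven killing from every point, understate the maximum and push the lowest doses below zero. The effect is established for a single preparation, so her lot may differ, but a silent NK92 or FcγRIIIa-binding result would not clear it for this assay.

I recommend the following procedure.

1. Rest the isolated CD56+ cells for 18 hours after thawing. Incubate them with targets at 5:1 for 2.5–3 hours.

2. Give every donor no-antibody wells, and include antibody-treated targets without effectors to show whether any killing needs those cells.

3. Expand the treated antibody into a full titration beside the parent in each donor. Tenfold steps from 0.0001 to 1,000 ng/ml in duplicate will serve, although other layouts may do equally well.

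4. Subtract the donor's no-antibody mean from both curves, then fit the parent's maximum and EC50.

5. If the treated antibody does not plateau, give its lysis at the highest dose and omit its unreliable EC50.

6. If its effector-dependent lysis rises above baseline by more than replicate scatter, describe it as active and validate a replacement, such as F(ab')2 fragments.

Activity would not prove that the digestion failed. Traces of glycosylated antibody could be responsible, but so could many weak Fc-receptor contacts acting together, and this titration cannot separate them.

She should proceed with the new baseline and retain the treated lot as a negative control only where it matches that baseline in all four donors while the parent kills.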